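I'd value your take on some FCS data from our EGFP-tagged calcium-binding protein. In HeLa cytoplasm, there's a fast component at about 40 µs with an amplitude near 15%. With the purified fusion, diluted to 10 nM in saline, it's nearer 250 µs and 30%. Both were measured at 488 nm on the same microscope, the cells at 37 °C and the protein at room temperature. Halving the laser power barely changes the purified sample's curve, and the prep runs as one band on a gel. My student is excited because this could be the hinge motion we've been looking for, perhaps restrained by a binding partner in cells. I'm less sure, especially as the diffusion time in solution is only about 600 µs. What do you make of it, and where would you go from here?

My bet is EGFP blinking through chromophore protonation. It fits both timescales and the weak power dependence. Unbuffered saline is often slightly acidic, increasing the dark fraction, while warm, buffered cytoplasm speeds proton exchange. Your 250 µs is also too close to diffusion to fit reliably.

- First, measure at pH 6.5, 7.5 and 8.5, then compare 5 and 50 mM phosphate at pH 7. Protonation should lose amplitude at high pH and accelerate with more buffer.
- Run plain EGFP alongside, in cells and in solution at 37 °C. Matching behaviour would implicate the tag.
- Underfill the objective to lengthen diffusion and separate the components.

If a component unique to the fusion survives, compare calcium with EGTA. Hinge motion needn't change EGFP's brightness, though, so FRET across the hinge is the better test.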